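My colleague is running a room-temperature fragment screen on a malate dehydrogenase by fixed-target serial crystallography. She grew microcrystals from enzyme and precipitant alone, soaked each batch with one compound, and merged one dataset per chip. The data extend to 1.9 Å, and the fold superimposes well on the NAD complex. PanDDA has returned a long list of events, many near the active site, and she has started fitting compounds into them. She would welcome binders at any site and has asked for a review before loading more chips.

Regrow the microcrystals with saturating NAD before using more of the library. Without it, the cofactor-binding loops may adopt different mixtures of conformations in each batch. Merging averages the crystals within a chip, but differences between chips remain, and PanDDA flags them as events. Neither sharp diffraction nor a matching fold excludes this.

Try 5 mM NAD in the protein stock, with no substrate or inhibitor. Aim for occupancy above 95%, estimated as L/(L + Kd), where L is free NAD after mixing with precipitant. Blocking this pocket costs her little, because its ligands are likely to be unselective.

Check that NAD density and loop order survive a mock soak, and supplement the soak with NAD if they fade. Then analyze about 40 solvent-only datasets and a few fragment soaks against a complete ground-state model. Events that recur on the same loops without fragments indicate heterogeneity.

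Direct evidence for this remedy is limited, so let that pilot confirm it for her microcrystals. Her current fits should remain provisional.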